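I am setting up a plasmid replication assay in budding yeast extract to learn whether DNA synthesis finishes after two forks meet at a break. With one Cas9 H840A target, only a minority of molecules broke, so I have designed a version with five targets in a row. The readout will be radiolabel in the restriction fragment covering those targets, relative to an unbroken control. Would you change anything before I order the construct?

Label in that fragment depends on whether the nicking tool permits repair. In frog egg extract, five adjacent targets increase breakage but can leave completed synthesis undetectable, probably because Cas9 stays bound. Yeast extract is untested, so compare the constructs before trusting the array.

Make the single target your main assay. Measure the collapsed fraction early as f = 2L/(L + C), using linear (L) and circular (C) monomer signals. Then ask whether the normalized fragment signal exceeds 1 − f/2, adjusted for replication efficiency. For more breakage, try tandem endonuclease nicks, purified free of enzyme and shielded from ligation by flanking Tet repressor.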